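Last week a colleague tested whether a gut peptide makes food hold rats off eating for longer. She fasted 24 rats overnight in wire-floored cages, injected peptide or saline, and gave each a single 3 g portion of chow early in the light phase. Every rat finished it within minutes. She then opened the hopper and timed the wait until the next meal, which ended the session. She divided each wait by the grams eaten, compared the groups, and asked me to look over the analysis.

Dividing the wait by meal size gives the usual satiety ratio, which can mislead when animals feed freely. They often restart before the gut has emptied, so a small meal on top of leftovers looks unusually satiating. The division also mixes baseline waiting time with the delay due to fullness, inflating the ratio for small meals. With records like those, I would estimate fullness with a square-root emptying model and regress each interval on it.

Her rats, however, each ate one 3 g portion after an overnight fast. There is no earlier meal to carry forward, and every wait is divided by the same number. Comparing her ratios is therefore exactly equivalent to comparing the waits. Reconstructing fullness would assign every rat about 3 g and leave no slope to estimate.

Her analysis should go ahead as it stands, with one value per rat and the group difference reported with its confidence interval. The conclusion applies to the delay after this portion in fasted rats, which may differ from the delay during free feeding.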